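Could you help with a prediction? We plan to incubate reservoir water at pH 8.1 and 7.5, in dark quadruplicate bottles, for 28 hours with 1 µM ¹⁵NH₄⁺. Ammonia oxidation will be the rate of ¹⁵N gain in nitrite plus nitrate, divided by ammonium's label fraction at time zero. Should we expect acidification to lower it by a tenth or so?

Your formula assumes a value for most of the run, and errors in assumed values pass into the answer. Electrophysiologists who calibrate voltage dyes with overstated sodium permeability get smooth curves and undersized voltage changes.

Your assumption is constant labelling. The community regenerates unlabelled ammonium, so rates read low, and faster turnover at pH 7.5 would resemble inhibition.

You might therefore see a 10–15% decrease without any slowing, however linear and reproducible the data. On limited evidence, such decreases can disappear with nitrite labelling, probably because dilution caused them. Measure ammonium's ¹⁵N fraction at four times, including zero, at each pH, and divide by its time average before claiming inhibition.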